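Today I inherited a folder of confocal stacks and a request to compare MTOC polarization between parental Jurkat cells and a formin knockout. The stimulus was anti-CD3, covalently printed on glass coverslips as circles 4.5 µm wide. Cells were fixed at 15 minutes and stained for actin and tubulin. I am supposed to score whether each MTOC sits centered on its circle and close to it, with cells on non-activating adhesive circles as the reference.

Could the stimulus have ended up inside the cells? That would worry me with 4.5 µm anti-CD3 beads, which Jurkat cells can engulf, leaving a bead near the MTOC without a surface synapse. These circles have the same width, but they are bonded to a flat coverslip, so there is no particle to swallow. I can score as requested. I will check centering and closeness in xz and yz, take my cutoff from the reference cells, and include MTOC height over cell height as usual.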